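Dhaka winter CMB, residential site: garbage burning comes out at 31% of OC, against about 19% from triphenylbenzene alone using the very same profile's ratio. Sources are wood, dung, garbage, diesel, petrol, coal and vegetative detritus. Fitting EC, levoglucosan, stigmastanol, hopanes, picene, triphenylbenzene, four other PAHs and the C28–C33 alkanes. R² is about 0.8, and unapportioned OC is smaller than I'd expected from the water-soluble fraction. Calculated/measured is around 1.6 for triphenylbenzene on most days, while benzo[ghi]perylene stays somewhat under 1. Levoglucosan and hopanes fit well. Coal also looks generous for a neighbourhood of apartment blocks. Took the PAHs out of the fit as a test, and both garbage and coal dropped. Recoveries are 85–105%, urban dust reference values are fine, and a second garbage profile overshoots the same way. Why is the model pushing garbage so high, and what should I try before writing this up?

Most likely the model is using garbage and coal to supply PAHs from a missing source, and my first suspect is natural gas or LPG, both widely burned in Dhaka. Gas emits little OC but can be very rich in PAHs, so other sources need far more OC to replace them. The 1.6 overshoot matches 31/19, benzo[ghi]perylene is still short, and removing the PAHs lowers both sources. The low unapportioned OC fits too, so I'd put more trust in a figure near 19%.

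Add a natural gas profile, which can also stand in for LPG, and rerun with the PAHs in and everything else unchanged. If that's the cause, gas will take little OC, garbage and coal will fall, and unapportioned OC will rise. Judge by the marker ratios, since R² may barely move. Keep gas in the base run, though it lacks a unique tracer.

If the overshoot remains, consider two-stroke or other poorly tuned engines, kerosene, or brick kilns. Plot the PAH residuals from the run without PAHs against picene, hopanes, levoglucosan and wind direction. Tracking picene and kiln winds suggests a South Asian kiln profile (check collinearity with biomass), hopanes a different vehicle profile, and levoglucosan more PAH-rich wood or dung profiles. Swap one at a time. Kilns could also make some of that coal real, even among apartments.

Triphenylbenzene is only one weighted constraint, and a large profile uncertainty makes overshooting it cheap. Check the MPIN matrix to see which species drive garbage, and give the PAHs realistic uncertainties. If the overshoot persists without them, drop the alkanes next, since garbage can absorb those too.

Look for triphenylbenzene and picene ratios near 1. If no profile achieves that, report the fit without the four PAHs, keeping both tracers. Either way, show 31% as a sensitivity case. Give the range across garbage profiles as well, since 19% also rests on a borrowed ratio.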